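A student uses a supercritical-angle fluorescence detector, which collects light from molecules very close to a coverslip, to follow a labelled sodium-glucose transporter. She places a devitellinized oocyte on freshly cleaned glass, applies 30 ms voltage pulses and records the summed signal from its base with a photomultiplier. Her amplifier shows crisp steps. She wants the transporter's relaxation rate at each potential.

**Why can she not simply fit exponentials to these signals?**

Current reaches the observed membrane through the saline between cell and glass. Naked membrane squeezes that film to nanometres, making its resistance large. Charging can then take around ten milliseconds, which she would wrongly attribute to the transporter. The amplifier does not report this local voltage.

**Should she coat the glass with albumin or polyethylenimine?**

She should choose polyethylenimine, although its positive charge suggests glue. The long polymer forms a wet, conducting spacer that leaves the membrane within optical reach, whereas albumin lessens adhesion while barely widening the gap. She should soak clean glass for 30 minutes in saline containing 8.6 mg/mL of the 750 kDa form, wash thoroughly with saline and mount the cell without letting the surface dry.

**How will she know that it is enough?**

She should compare di-8-ANEPPS voltage signals through the same detector with and without coating. Charging must outpace the transporter severalfold, or she needs a modified coating or smaller contact. Control below a millisecond remains unestablished, so rapid rates need confirmation by cut-open fluorimetry.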